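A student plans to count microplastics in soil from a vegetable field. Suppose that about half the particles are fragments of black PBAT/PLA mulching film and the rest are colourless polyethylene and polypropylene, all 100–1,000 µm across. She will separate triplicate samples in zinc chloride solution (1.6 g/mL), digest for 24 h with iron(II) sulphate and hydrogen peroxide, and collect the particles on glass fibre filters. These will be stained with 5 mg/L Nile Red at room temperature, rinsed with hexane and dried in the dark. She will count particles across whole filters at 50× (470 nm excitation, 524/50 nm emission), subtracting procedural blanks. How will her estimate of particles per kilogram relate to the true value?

I first want to know whether both groups reach the filter. PBAT and PLA have densities around 1.25 g/mL, and polyethylene and polypropylene around 0.9 to 0.95, so all should float at 1.6. Fenton digestion could etch the polyesters, but with the temperature controlled I would not expect it to destroy many fragments this large.

Next I consider whether they will glow. At 5 mg/L, each millilitre supplies 5 µg of dye, ample for staining particle surfaces. Black mulch, however, usually contains a few percent carbon black. I roughly estimate that this absorbs light within several micrometres, against a film thickness of 10 to 20 µm. It competes for excitation light, reabsorbs emission and quenches dye adsorbed on it. Nile Red also emits further towards red in polar polyesters, so much of any surviving signal will miss her 499 to 549 nm window. Colourless polyethylene and polypropylene should give usable green-yellow fluorescence, while the black fragments stay dark. This affects half the population, and subtracting blanks cannot restore missed particles.

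I therefore expect roughly half the true particles per kilogram, somewhat less after handling losses, with nearly all the mulch missing even if her triplicates agree closely. She should also count the same filters in reflected white light, where black fragments of 100 µm are easily visible, confirm candidates by ATR-FTIR to exclude char, and check recovery using soil spiked with the actual film.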